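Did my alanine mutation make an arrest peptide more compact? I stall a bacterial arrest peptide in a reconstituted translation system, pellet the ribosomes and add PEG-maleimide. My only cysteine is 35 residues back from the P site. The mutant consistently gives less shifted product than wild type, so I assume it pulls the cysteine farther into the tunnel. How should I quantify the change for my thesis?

Your cysteine is at 35, which can be exposed even in a compact chain. You may be comparing two plateau heights. Those vary by construct, and an extended mutant can label only about half as well as a compact wild type with both cysteines outside. Your mutant could actually be looser.

For both peptides, make single cysteines at 20, 25, 30, 40 and 45. Label everything identically, subtract background and calculate shifted/(shifted + unshifted). Add positions if you don't see both a floor and a plateau.

Now divide each series by its own plateau and find the interval where it passes 0.5. Whichever peptide stays protected farther from the P site is more compact. Positions 25 and 30 are likely to tell you most, although that expectation comes from just one peptide, so check with compact and extended controls. Also make sure the buried cysteines label after RNase treatment.

If you can't make more constructs, write that accessibility at 35 is lower and leave conformation open. Weak labelling doesn't establish extension either.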